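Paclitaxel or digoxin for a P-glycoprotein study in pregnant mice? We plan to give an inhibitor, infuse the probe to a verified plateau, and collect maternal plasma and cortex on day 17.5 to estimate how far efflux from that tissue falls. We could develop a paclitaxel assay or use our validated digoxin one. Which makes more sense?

Best answer: The inhibitor might slow the probe's elimination, but dividing by plasma concentration at a plateau takes care of that.

A subtler issue is whether the tissue offers a passage that avoids the transporter, since any such passage mutes the response to inhibition. Pregnant mice probably have one in the placenta, where gap junctions join two syncytial layers and appear to let digoxin skip the membrane carrying P-glycoprotein. Fetal ratios therefore call for bulky, lipophilic paclitaxel, with its binding measured.

But you are sampling the mother's cortex. There the pump faces the blood on a single, tightly sealed endothelium, and digoxin is an excellent reporter, rising roughly fortyfold when P-glycoprotein is absent. Its low protein binding and limited metabolism are further advantages. Keep your digoxin assay, and compare steady-state brain-to-plasma ratios between inhibitor and vehicle groups.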